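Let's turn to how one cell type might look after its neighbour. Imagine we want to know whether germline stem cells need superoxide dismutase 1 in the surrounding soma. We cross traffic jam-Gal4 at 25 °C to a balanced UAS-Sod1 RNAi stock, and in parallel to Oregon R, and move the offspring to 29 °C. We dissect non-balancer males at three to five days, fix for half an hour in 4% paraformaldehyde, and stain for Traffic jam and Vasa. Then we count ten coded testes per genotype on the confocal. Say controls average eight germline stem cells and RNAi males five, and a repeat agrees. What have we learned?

The readout is the number of Vasa-positive, Traffic jam-negative cells adjoining the hub, which can be recognised as a tight apical cluster of somatic nuclei. It responds to how many germ cells occupy the niche. If somatic Sod1 were irrelevant, both crosses should give about eight, unless something else distinguished them.

One such difference is the chromosomes inherited from the RNAi stock. The balancer can be dismissed, because the dissected males do not carry it. The transgene chromosome remains, and its insertion site or linked variants could affect stem cell number, in a way that a repeat would reproduce. However, it is heterozygous, and both groups are hybrids with the same driver parent. Such background differences might plausibly shift the mean by roughly one cell. Explaining this result would require a dominant effect removing nearly 40% of the stem cells, which is much less likely than an effect of the driven hairpin. RNAi males without the driver would check this directly.

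Another possibility is that stem cells are present but missed, for example if oxidative stress weakened Vasa staining. About three cells in eight would have to become unrecognisable, although Vasa is abundant and the cells are large and distinctively placed. That is unlikely. Displacement from the hub by somatic cells would lower the count too, but would be a real loss from the niche, and thus a mechanism for the effect.

The reasonable reading is that Sod1 in the Traffic jam-expressing soma is needed for a normal number of germline stem cells, with knockdown costing about three of eight. Since the driver is somatic, the effect on the germline is non-cell-autonomous. The counts do not reveal whether the missing cells died, differentiated, were displaced or were never established, nor do they separate cyst cell from hub contributions. A second, non-overlapping hairpin would be the usual confirmation of specificity.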